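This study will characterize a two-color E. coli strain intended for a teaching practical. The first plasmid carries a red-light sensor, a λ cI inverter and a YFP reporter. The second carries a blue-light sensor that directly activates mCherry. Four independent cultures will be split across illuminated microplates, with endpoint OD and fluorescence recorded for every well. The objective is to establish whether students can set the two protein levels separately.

**Prediction.** Conditions will be classified by expected cI abundance before any fluorescence is examined. Wells without red are high-cI wells, and we provisionally predict lower mCherry there. They will not be treated as unloaded baselines, because silencing YFP requires a repressor that may also depress unconnected genes.

**Sampling.** Both intensities will be varied from zero, including red near 1–2 µW/cm². YFP in blue-only wells will reveal any cross-activation.

**Primary measure.** For each culture and each inducing blue level, we will compute R = P(YFP on) / P(YFP off), where P is background-corrected mCherry per OD. An R above one will suggest repressor-associated suppression, whereas YFP burden predicts an R below one. An R near one will not establish independence, since the effects can cancel.

**Control.** An inverter-free version will receive identical illumination. If its mCherry ignores red while the original's does not, we will implicate the inverter without claiming a mechanism. This control has reversed logic and potentially much weaker output, so it does not equalize burden. Prior evidence is limited, and no effect size is assumed.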